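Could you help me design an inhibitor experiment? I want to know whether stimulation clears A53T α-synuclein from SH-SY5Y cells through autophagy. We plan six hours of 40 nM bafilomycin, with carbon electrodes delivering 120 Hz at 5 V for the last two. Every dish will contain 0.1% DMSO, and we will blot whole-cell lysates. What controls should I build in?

Solvent effects are the usual worry, but your DMSO is matched throughout. I would look instead at your need for one treatment to keep working while you apply another. A check made without the second treatment cannot establish that, and an unnoticed lapse makes a pathway look dispensable.

In SH-SY5Y cells at these settings, stimulation can bring bafilomycin-raised LC3-II almost back to vehicle levels, though A53T expression may alter the response. The reason is unknown, but you could see α-synuclein fall and dismiss autophagy without having kept it blocked.

Validate the drug under stimulation, because an unstimulated pilot can falsely reassure you. Run vehicle and bafilomycin, each with sham and stimulation, in your A53T cells. Keep the drug present and harvest everything as stimulation ends. Blot LC3-II against a loading control, confirm the rise in sham dishes, and divide the drug-minus-vehicle difference under stimulation by that under sham. If the ratio is well below one, given replicate variation, you cannot call the loss autophagy-independent.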